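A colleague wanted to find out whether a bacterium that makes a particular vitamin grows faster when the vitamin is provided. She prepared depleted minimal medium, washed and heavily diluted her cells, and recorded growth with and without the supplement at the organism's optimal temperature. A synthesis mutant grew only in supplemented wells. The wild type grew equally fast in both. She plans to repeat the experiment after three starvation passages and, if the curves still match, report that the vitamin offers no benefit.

The mutant control is useful, since it indicates that the medium lacks the vitamin and that the supplement works. Further starvation is therefore a poor next step. She should change the temperature first.

Making a vitamin can be costly without limiting growth rate, and a supply that does nothing at the optimum may help substantially away from it. For Staphylococcus aureus and biotin, the temperature to try first is 30°C rather than 37°C. Other pairings may behave differently, and results vary between labs, so she needs to check her own.

I recommend keeping the medium and inoculum unchanged and running both treatments below, at and above the optimum. Each run should last long enough for the slower culture, estimated as lag + doubling time × log2(target OD/starting OD). She should then regress ln(blank-corrected OD) on time within each exponential phase, convert slopes to doubling times with ln2/slope, and compare treatments within each temperature.

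For now, her report can say only that she detected no benefit in this medium at the temperature she used.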